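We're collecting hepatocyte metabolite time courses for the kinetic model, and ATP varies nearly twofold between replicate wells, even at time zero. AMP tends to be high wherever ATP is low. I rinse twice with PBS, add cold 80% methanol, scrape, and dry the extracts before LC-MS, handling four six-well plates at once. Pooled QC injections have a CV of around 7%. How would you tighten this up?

Your ATP is most likely being degraded during harvest. High AMP with low ATP points to ATP breakdown, whereas unequal cell numbers would move both together, and a 7% QC CV largely clears the LC-MS. With 24 wells in hand, some probably sit in PBS or drained for minutes, and nucleotides can shift in seconds.

Harvest one plate at a time, leaving the others in the incubator, and quench each well before starting the next. Aspirate, rinse once for under five seconds with warm saline or ammonium acetate, and immediately add about 1 mL of prechilled solvent. Move the plate to dry ice as soon as its last well is quenched. You can skip the rinse if medium components don't interfere with your analytes. Use a separate plate for each time point and stagger the treatments to make the timing manageable.

The next suspect is enzyme activity surviving in 80% methanol. I'd switch to 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid at -20 °C, which stops it more reliably. Extract for a few minutes, scrape, neutralize with about 87 µL of 15% ammonium bicarbonate per mL, and spin cold. Drying can also cost you triphosphates, so inject the supernatant directly if you use HILIC, or dry without heat for the same time throughout. Put isotope-labelled ATP in the solvent, since any labelled ADP or AMP formed reveals breakdown after quenching.

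Before the next time course, compare six untreated wells each using your current routine, fast handling with methanol, and fast handling with acidic solvent. Record the harvest order and split each extract into dried and undried halves. Calculate the energy charge, (ATP + 0.5 ADP)/(ATP + ADP + AMP), from calibrated concentrations, aiming for a consistent 0.8 to 0.9 or above. A decline with harvest order implicates handling, while the other comparisons isolate solvent and drying.

If it stays low and variable in every arm, check viability and oxygen supply, because hepatocytes readily become hypoxic under deep medium.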